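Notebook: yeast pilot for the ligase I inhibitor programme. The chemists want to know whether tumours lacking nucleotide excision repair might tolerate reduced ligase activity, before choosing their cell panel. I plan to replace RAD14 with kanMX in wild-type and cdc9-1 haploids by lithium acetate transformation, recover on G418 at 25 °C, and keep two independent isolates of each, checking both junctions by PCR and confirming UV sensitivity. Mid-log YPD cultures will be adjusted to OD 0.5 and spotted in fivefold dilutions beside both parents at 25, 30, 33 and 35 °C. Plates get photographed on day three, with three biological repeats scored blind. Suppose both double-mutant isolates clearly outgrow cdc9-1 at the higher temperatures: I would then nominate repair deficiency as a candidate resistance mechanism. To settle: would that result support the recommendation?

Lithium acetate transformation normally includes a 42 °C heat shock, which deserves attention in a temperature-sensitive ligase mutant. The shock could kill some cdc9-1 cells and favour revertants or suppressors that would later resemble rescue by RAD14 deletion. Would avoiding the shock, or having two isolates agree, remove that risk? It would if suppressors were rare and gave no advantage during construction. A ligase defect, however, is itself mutagenic, and any growth handicap at 25 °C favours variants that relieve it. Both isolates come from the same parent and face the same selection, so both could be suppressed. Junction PCR and UV sensitivity would still look correct.

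The nature of the allele matters too. With a stable but inactive protein, changes in abundance would be less of a concern. With a heat-labile ligase, anything that preserves more protein can restore growth, whether it is a suppressor or the deletion itself. Such cells would have regained ligase, which says nothing about tolerating an inhibitor.

The plates alone would therefore not support the recommendation. Grow wild type, cdc9-1 and the same two scored isolates at 25 °C, shift them to 35 °C for three hours, and immunoblot Cdc9 with a loading control. More ligase in the double mutants than in cdc9-1 would mean withholding the claim. Because an unchanged blot cannot exclude every suppressor, also restore RAD14 on a centromeric plasmid beside an empty vector. Nominate repair deficiency only if ligase stays low and RAD14 reverses the rescue.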